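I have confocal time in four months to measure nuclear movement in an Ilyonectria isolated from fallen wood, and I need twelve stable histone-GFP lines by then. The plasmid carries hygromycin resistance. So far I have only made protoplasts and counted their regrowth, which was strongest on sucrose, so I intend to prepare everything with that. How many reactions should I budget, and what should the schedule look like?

Budget after choosing your buffer sugar by transformant count. Sucrose can give excellent regrowth yet almost no transformants, and sorbitol can be equally poor. In Ilyonectria, mannitol may give a few dozen times more, or your only ones. Begin with this pilot.

1. Make STC buffer from 20 g mannitol, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0), with water to 100 mL. It is nearly saturated but usable, so warm it and check for crystals. Make sorbitol and sucrose versions too.
2. Prepare 20%, 40% and 60% PEG4000 in each. Mannitol with 40% is the likeliest winner, but run all nine in triplicate, since either factor being wrong can hide the other's effect.
3. Digest 72-hour mycelium for 2–3 hours at 30 °C in 0.7 M NaCl with 20 mg/mL driselase and 10 mg/mL lysing enzyme. Younger cultures yield less, and the driselase is essential.
4. Suspend protoplasts from one batch at 2 × 10⁷/mL in each STC. Add 10 µg plasmid to 200 µL and leave on ice for 30 minutes. Slowly add 1 mL of matching PEG and wait another 30 minutes.
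5. Recover overnight at 20 °C in TB3 (3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre). Embed everything in TB3 agar with 10 µg/mL hygromycin, including a no-DNA control.
6. Count transformants and transfer them to 25 µg/mL. Allow time for six subcultures, then check PCR and fluorescence against the wild type.

Divide twelve by the best condition's yield per reaction, and add spare reactions for unstable or dim lines. Sucrose plates deserve a separate try, although their known benefit concerns only regeneration.

The recipe rests on very few isolates, so trust your own pilot. Include 1.10 M sucrose as well, because 200 g/L gives only about half the molarity of the other sugars.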